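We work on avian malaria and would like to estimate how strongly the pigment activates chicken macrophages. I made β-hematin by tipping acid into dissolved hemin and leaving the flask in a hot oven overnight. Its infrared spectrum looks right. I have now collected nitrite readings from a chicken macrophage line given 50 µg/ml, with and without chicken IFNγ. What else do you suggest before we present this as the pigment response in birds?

Start by measuring your crystals, because infrared cannot distinguish sizes. Fast acid addition and high heat favor aggregated nanocrystals. In a mouse macrophage line, expect those to lift IFNγ-induced nitric oxide about threefold, compared with twofold for the same mass of parasite-sized crystals. The gap in chicken cells needs measuring.

Make another batch, stirring throughout dissolution and while dripping in propionic acid over 20 minutes to about pH 4. Hold it still at 70°C for 18 hours, then wash and dry it. Look for uniform 0.8–1.0 µm crystals by scanning electron microscopy. After allowing for the instrument, Cu Kα (031) and (131) peak widths should be near 0.3° at half maximum, while 0.8° signals nanocrystals.

Run both batches at 5, 25 and 50 µg/ml, dividing 24-hour nitrite with crystals plus IFNγ by that with IFNγ alone.

Do not assume your first result exaggerates what happens in birds. Natural pigment carries lipids and can outdo acid-precipitated material, although that evidence is sparse and crystal size went unchecked. Obtain avian pigment and compare it with your validated batch at matched heme doses.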